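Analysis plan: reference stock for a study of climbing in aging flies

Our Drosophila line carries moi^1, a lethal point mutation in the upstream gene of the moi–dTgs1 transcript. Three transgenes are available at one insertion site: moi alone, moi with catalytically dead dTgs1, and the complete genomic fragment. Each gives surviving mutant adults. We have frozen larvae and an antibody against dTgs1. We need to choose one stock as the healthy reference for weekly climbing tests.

The reference will carry the complete fragment, with both coding sequences intact in their natural arrangement. Although moi^1 is assigned to moi, it leaves only about half the normal amount of dTgs1. Supplying moi alone, or with an inactive partner, permits survival without restoring dTgs1 activity. An impaired reference would understate normal performance and could hide defects in experimental flies.

1. We will drive the fragment with the tubulin promoter, which is known to support rescue. A native promoter would need separate validation. The other constructs will serve only to assign phenotypes to each protein.
2. We will blot dTgs1 in independent samples of controls, unrescued mutants and rescued mutants, collected before the mutants die. Relative abundance will be calculated as (sample dTgs1 / sample loading control) / (control dTgs1 / control loading control). A deficit that persists with moi alone and disappears with both genes will indicate that the allele affects both. A band from the inactive protein will not count as restored function.
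3. We will count larval contractions and score wing expansion. Every emerging adult will be scored before malformed flies are excluded, because exclusion would conceal incomplete rescue.
4. We will compare climbing with background-matched wild type at each test age. Existing evidence covers protein abundance, survival, morphology and larval movement, so normal climbing cannot be assumed.
5. We will test for excess dosage by comparing zero, one and two transgene copies in wild type, with matched insertion-site controls. One or two copies should be viable. We will avoid Gal4-driven dTgs1 overexpression, which can be lethal in some setups.

We will adopt the stock if dTgs1 is restored, wings and movement are close to wild type, and the chosen copy number causes no detectable harm.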